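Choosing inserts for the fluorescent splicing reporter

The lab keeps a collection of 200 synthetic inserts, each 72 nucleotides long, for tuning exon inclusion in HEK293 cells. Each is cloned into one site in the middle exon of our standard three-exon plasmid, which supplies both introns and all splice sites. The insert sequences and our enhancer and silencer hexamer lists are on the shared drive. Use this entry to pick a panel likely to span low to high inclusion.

Rank these constructs by motif coverage within the exon. That measure falls short when candidate exons come from different places in a genome, where local composition varies and each must be scored against its own adjacent introns. Here the plasmid gives every insert identical introns. Adjusting for one shared background would add nothing to the ranking for either list.

1. Assemble the full middle exon for each construct, including the cloning junctions. Matches can straddle the boundary between insert and vector.

2. Omit the exon's first three and last three nucleotides. Their composition reflects the splice sites.

3. Scan the sense strand with the enhancer list and then with the silencer list. Use lists merged from several sources, since any single source is likely to miss active motifs.

4. For each list, divide the number of positions lying within at least one match by the length scanned. Counting a position only once keeps a run of overlapping hexamers from dominating the result.

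5. Sort the constructs on both fractions. High enhancer coverage with low silencer coverage predicts more inclusion, and the reverse predicts more skipping. Keep both columns visible, because inserts rich in both kinds of motif are hard to predict.

6. Inspect the chosen exons for new donor or acceptor sites. An insert that moves an exon boundary can change the fluorescence for reasons that coverage does not capture. Check for in-frame stop codons too, since they also disturb the readout.

7. Pick several constructs from the top, middle and bottom of the ranking. The predictions are approximate, so you will need spares at each level.

8. Transfect them side by side and measure inclusion by RT-PCR across the middle exon. Record those measurements with the stocks, and use them to settle the final panel.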